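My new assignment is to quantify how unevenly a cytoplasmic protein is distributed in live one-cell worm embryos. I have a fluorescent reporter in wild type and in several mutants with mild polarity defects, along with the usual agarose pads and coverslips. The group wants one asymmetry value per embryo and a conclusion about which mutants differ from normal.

My instinct is to catch embryos young so that I miss nothing. But then they would be polarizing under the pressure of the coverslip. Normal embryos tend to manage, while weakened ones may not, so even perfectly matched slides could add variability to the mutants alone.

I'll leave that period to the mother. I'll set everything up, dissect, mount quickly and check stage at once, before any fluorescence. Whatever the genotype, migration of the maternal pronucleus must be underway or complete when the coverslip goes on. Just finding two pronuclei won't do, and neither will letting an early embryo catch up on the pad. When unsure, I'll reject it.

Each value will be the anterior-to-posterior intensity ratio in the midplane at nuclear envelope breakdown, with untagged-embryo background subtracted from both ends. Should my earliest accepted mutants drift or scatter, I'll tighten the cutoff for everyone and collect again.

Only experience with one par-1 allele backs this up. Comparing the average and spread from early and late mounts, at that same landmark, will show whether mine are affected.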